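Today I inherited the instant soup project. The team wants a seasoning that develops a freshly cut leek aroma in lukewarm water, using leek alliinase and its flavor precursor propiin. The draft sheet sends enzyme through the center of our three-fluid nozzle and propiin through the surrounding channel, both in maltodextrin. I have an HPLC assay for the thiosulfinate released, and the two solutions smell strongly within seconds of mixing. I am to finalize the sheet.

A fast enzyme is headed for the part of the droplet that dries last. Propiin is small enough to diffuse there, so I could spend my short-lived aroma inside the dryer. Under mild conditions, that worries me more than enzyme damage. I will reverse the sheet, putting propiin in the center and alliinase around it, where the surface sets early. For garlic's equivalent pair, enzyme inside costs over a fifth of the yield. I cannot assume that figure for leek, so I will dry both versions and assay each an hour after dissolving.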